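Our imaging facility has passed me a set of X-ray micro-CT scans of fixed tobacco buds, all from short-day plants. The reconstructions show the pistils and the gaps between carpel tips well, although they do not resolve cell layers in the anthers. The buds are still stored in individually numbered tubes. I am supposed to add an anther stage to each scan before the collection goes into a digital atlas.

The usual shortcut is to match the visible carpels to the staging table and copy across its anther description, but carpels stay open through more than one anther stage. Under short days, the inner tapetum is present some two days before fusion. However sharp the scan, calling every open pistil "pre-tapetal" would make many anthers about a stage too young.

Fortunately, I can section the very buds that were scanned. I will score inner and outer tapetum separately, without looking at the carpel assignments. I will also check fusion under the microscope, because tips that merge in a reconstruction may still have distinct epidermises. Pistils under 3 mm will be measured in sections, which also lets me check the scan measurements.

Next I will plot each feature against pistil length, retaining every mismatch with the table. The timing is known from little material, so these plots must set our boundaries. The atlas will have separate carpel and anther fields, and unsectioned buds in any overlapping length range will be marked uncertain.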